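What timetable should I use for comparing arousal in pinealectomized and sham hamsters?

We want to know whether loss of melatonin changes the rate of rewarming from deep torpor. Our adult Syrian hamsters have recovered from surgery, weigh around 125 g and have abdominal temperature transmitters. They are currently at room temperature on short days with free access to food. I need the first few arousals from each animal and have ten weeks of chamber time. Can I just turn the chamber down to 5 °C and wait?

The usual approach is to chill them, keep food plentiful and wait, but that takes around three months and would probably outlast your booking. Syrian hamsters start much sooner when food becomes scarce after they have adapted to cold.

For your animals, that adaptation is critical. Short days at room temperature do not replace it. If food is cut after only a week of cold, melatonin-deficient hamsters are likely to stop cycling and may die, whereas most can hibernate normally after long acclimation. Slow development of brown fat is the probable explanation.

1. Get explicit approval for restricting food in the cold in these animals. Decide with your vet how much weight loss, or how long a bout, triggers rewarming and refeeding.
2. Cage them singly at 5 °C with eight hours of light, regular food and permanent water. Three weeks is the standard period, but allow extra here and treat both groups alike. The extra time required is not well established, so pilot it before fixing your booking.
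3. Have everyone at 115–135 g when the cut begins. Roughly 8–10 g daily, adjusted per animal, controls gain. Beyond 140 g, hibernation often goes badly.
4. Remove hidden food and keep the nests. Feed 10 g on the first restriction day, 5 g on the second and 3 g daily afterwards. Look for torpor about ten days in.
5. Read core temperature at least every 90 minutes, and every few minutes for your rewarming rates. Report entry separately from continued cycling, crediting only spontaneous arousals.
6. Spend about five minutes daily confirming that each torpid animal breathes. If you cannot, get veterinary help straight away.

Use the pilot to settle the diet too, judging weight loss, onset and arousal success. The schedule derives from one lab and could mean chow or sunflower seeds, about 11 versus 17 kcal per 3 g. Your conclusions will apply to food-restricted animals, so make sure that suits your question.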